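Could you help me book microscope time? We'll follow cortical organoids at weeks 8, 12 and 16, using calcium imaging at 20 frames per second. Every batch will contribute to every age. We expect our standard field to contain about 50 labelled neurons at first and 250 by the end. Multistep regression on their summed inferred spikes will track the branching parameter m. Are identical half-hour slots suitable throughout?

Most people would ask about batch variation, but your batches are represented at all three ages. What affects the booking is that the size of your sample grows along with the variable you want to study. Whenever an incidental property contributes to an index, whichever group has more of it gets credit it hasn't earned. The underside of a wheat leaf can look wetter than the top on reflectance indices, probably because structure or composition affects the light too.

Your ages are like the two faces, and labelled cell number is the extra contribution. I suspect week 8 would read too low, so that improving labelling could pass for maturation towards criticality.

The reason is that multistep regression can underestimate m when spikes from a fixed subset of cells are pooled into slow frames. Simulations put the severe losses below about 100 neurons, but organoids may have a different threshold. Book a pilot first, with enough neurons to refit random subsets of many sizes, and see where m stops rising at each age. Then give week 8 extra setup time to find a wider field at the same frame rate. Analyse all ages at one count on the plateau, provisionally 125 or more, and report any organoids excluded at each age.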